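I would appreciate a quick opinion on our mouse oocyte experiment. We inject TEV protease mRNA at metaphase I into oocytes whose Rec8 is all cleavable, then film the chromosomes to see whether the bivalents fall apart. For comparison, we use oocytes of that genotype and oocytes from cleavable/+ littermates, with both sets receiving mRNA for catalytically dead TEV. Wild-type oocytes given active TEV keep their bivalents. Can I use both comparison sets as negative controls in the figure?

Yes, you can. Heterozygotes become a partial-loss group when their engineered cohesin is destroyed after assembly, which can produce roughly half the phenotype despite the normal allele. Yours received dead protease, so their Rec8 stays whole.

Proceed as planned. Confirm that bivalents start intact, score their separation blind over equal filming periods, and plot both controls, using the matching genotype for the main comparison. Reports on cleaved heterozygotes are inconsistent, so if you later give them active TEV, check them against these mock-cleaved ones.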